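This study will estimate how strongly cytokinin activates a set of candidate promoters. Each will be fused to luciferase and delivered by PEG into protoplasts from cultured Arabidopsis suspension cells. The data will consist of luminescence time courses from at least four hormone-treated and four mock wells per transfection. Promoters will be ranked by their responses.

The primary analysis will use runs given luciferin approximately 6 hours after transfection and cytokinin after a further hour of baseline recording. Overnight runs will be ineligible, because elevated background can suppress most apparent induction despite intact endogenous responses, and baseline division cannot correct this. Outcomes will be the treated-to-mock ratio and difference of integrated post-treatment luminescence.

As support for this interval is limited to one culture, a pilot will examine 4, 6 and 8 hours and overnight. Any revision will depend on treatment separation relative to replicate variability, regardless of brightness.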